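A patch of leaf making the bacterial enzyme ThsA can die because of one substitution in the enzyme's sensor pocket. The change is meant to stop signal detection, yet it activates the enzyme, which consumes the essential metabolite NAD+. Possibly the sensor doubles as a brake. In general, an alteration need not confine itself to the job it was chosen for.

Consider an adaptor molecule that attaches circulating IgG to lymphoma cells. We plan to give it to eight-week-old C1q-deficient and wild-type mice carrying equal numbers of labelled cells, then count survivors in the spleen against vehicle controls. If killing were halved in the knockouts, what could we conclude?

Like the pocket mutation, the knockout is trusted to change one thing, but it may also reshape the antibodies on which the adaptor depends. Whereas the leaf gains activity, poorer antibodies would reduce it, inflating complement's apparent role. That probably happens with protein A, and needs checking here.

We could conclude only that killing is lower in this strain. Equal total IgG would not strengthen the claim, because subclass matters. Give both genotypes, including vehicle controls, one batch of polyclonal IgG, piloting 1 mg a day before cell transfer. A gap that closes would show that C1q is dispensable given suitable antibody, while one that persists would make a direct role more plausible.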